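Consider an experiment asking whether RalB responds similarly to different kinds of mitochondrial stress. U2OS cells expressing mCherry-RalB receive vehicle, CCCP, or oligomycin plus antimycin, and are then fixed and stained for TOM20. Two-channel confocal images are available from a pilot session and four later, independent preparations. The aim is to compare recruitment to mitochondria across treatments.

The right measurement depends on where the protein settles. Ral tends to encircle mitochondria after oligomycin plus antimycin, but forms neighboring puncta after CCCP. Manders coefficients and within-mask intensity can miss such puncta entirely. Dividing by a surrounding ring can even turn a gain into an apparent loss, since the recruited protein is counted as background.

Begin, therefore, with intensity profiles through mitochondria from every treatment. Overlap suffices where the peaks coincide. If any treatment gives offset peaks, analyze all groups as follows.

1. Median-filter and top-hat-filter each channel, then threshold it to make a binary mask.
2. Pass a square window over the image, recording TOM20 pixels (m), RalB pixels (p) and pixels belonging to either mask (u).
3. Assign each position min(m/p, p/m) × (m + p)/(2u), or zero when a channel is missing. Identical masks give 1, and equal but separate areas give 0.5.
4. Take the mean of the nonzero values as the proximity index.
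5. On pilot controls, try widths of 4, 8, 16 pixels and onward to the cell's width. Small windows miss neighbors, and large ones only compare total areas. Lock the width that best separates the controls, because tuning on the final data exaggerates significance.
6. Process the later preparations and compare their experiment means.

Next, vary the thresholds and count the discarded windows, since the index depends on mask area. Depolarized mitochondria crowd around the nucleus, which alone can raise the score, so compare puncta-to-mitochondria distances with those obtained after randomly repositioning puncta within that region. Conclude that relocalization is undetectable only when proximity is also unchanged and the drug demonstrably worked.

Support for the index is narrow, and direct distances may perform just as well, so check that the two agree in your cells. A higher index establishes neither contact nor membrane insertion.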